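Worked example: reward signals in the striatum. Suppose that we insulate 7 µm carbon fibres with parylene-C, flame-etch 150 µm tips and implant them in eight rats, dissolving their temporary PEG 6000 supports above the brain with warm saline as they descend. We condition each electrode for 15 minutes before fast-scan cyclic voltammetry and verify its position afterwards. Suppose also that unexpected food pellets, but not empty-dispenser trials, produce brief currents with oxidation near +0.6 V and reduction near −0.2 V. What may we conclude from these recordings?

We may conclude that unexpected food pellets evoke brief rises in extracellular dopamine at the striatal recording sites, and that these electrodes can detect them in behaving rats.

The first reason is the shape of the signal. Dopamine is oxidized to its quinone near +0.6 V on the rising sweep, and the quinone is reduced near −0.2 V on the return. Movement artefacts and pH shifts do not ordinarily reproduce this pair of peaks. Noradrenaline gives almost the same voltammogram, but dopamine greatly exceeds it through most of the striatum, so verified placement there makes dopamine the sound assignment.

The second reason is the control. Empty-dispenser trials include the sound and electrical activity of the apparatus without supplying food. Their failure to produce the signal ties the response to the pellet.

We might wonder whether leftover PEG 6000 affects the recordings. It is very soluble in water, it is dissolved away above the brain, and any thin residue should continue to clear during conditioning. It also has no redox couple at these potentials. At worst, a remaining film would slow or reduce the response to dopamine, and it would be present on both kinds of trial. It could not create a dopamine-shaped current that appears only when food arrives, so it does not change our reading.

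Because the method subtracts a background, these currents represent changes from the preceding dopamine level, and expressing them as concentrations requires a calibration. The response is consistent with a reward prediction error, although testing that specific interpretation would require comparing unexpected pellets with predicted ones. What this experiment establishes is phasic striatal dopamine release in response to an unexpected food reward.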